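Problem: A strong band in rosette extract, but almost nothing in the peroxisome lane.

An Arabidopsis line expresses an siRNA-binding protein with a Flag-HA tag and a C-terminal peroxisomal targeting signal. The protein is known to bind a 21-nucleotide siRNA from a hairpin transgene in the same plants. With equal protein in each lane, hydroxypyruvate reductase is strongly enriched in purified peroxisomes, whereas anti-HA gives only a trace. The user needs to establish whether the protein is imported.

This pattern is compatible with successful import. To give a band, the fusion must enter, survive and remain inside. An HA-tagged protein can be scarce there while its RNA cargo accumulates efficiently. An antibody against the protein itself can give an equally weak signal, which argues against simple loss of the tag. Degradation and export are possible explanations, but neither is established. The evidence is narrow and offers no standard correction factor, so test your construct as follows.

1. Obtain a matched line without the targeting signal, in the same hairpin background. In the targeted version, the signal must be exposed at the extreme C-terminus. Include an untagged version if you have an antibody against the protein. Otherwise, prefer a minimal tag.
2. Purify peroxisomes from the lines in parallel, starting with about 20 grams of fresh leaves per sample. Never freeze the leaves. Recover both RNA and protein.
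3. Run separate blots for marker and fusion. Use a loading series to choose a larger amount of peroxisomal protein for the fusion, and report both amounts.
4. Probe for the hairpin siRNA in total and peroxisomal RNA across biological replicates. **This is the deciding test.** Both lines should contain the siRNA in total extract and give comparable marker recovery, but only the targeted line should have it in peroxisomes.
5. If that pattern holds, accept the line even with a weak or absent protein band. If neither cargo nor fusion is detectable, record import as unproven and consider whether the C-terminus is buried. If both lines show cargo, suspect carryover and repeat the purification.
6. Compare the cargo with an immunoprecipitate of the identically tagged, untargeted protein. Peroxisomes may hold additional RNAs, probably because cargo builds up and stays enclosed after release. Use immunoblots or mass spectrometry to check for other RNA-binding proteins that could have carried it.

The test requires a small RNA that survives inside peroxisomes. It measures neither affinity nor the fraction of fusion imported.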